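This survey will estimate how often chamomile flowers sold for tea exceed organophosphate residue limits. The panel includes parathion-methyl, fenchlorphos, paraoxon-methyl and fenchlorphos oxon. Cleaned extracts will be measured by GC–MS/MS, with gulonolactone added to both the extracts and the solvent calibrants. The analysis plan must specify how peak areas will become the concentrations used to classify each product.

The pairing of these two oxons with gulonolactone and solvent calibrants needs attention. In the herbal preparation Daikenchuto, with C18 and aminopropyl cleanup and 0.1% protectant, both are underestimated roughly twofold despite acceptable precision and ion ratios. If chamomile behaves similarly, we would undercount exceedances.

We will therefore fortify finished blank chamomile extract and solvent at the limit, include protectant in each, and inject alternating triplicates after the routine wait. Relative response will be 100 × (fortified extract − unfortified extract) / solvent standard.

Solvent calibration will be retained where this is 70–120%, relative standard deviation is no more than 20%, and flowers fortified before extraction satisfy both requirements against fresh standards. Values under 70% will disqualify it, and other outcomes will be investigated.

Low-reading analytes will move to matrix-matched calibration or standard addition, with standing times equalized. Because neither has been shown to correct this loss, independent pre-extraction spikes must meet the same requirements throughout the reporting range. Products will be classified only with a calibration that passes.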